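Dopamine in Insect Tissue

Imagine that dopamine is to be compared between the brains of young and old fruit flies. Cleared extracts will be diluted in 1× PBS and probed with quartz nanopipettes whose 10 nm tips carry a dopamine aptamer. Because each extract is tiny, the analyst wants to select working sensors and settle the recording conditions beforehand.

Judge these sensors by their smaller current. In PBS, dopamine lowers the current at positive pipette bias by up to about a tenth, while the larger current at negative bias may reveal nothing. Direction needs measuring, since serotonin, with identical charge, raises its own sensor's current.

Sweep blanks and standards between −0.5 and +0.5 V, and divide each change from the blank by the blank current. Check with a spiked sample that the response carries over to fly extract. Select and calibrate tips at +0.5 V, retaining responders whose negative branch is flat.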